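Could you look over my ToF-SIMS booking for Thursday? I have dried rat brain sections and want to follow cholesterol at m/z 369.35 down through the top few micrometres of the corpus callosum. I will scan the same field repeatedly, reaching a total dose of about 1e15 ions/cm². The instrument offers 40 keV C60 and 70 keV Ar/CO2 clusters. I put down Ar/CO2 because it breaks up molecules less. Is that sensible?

Keep the Ar/CO2 booking. Gentleness can be a misleading guide in single-pass, positive-mode imaging of dried brain at around 1e12 ions/cm². There, most impacts land on fresh material, and 40 keV C60 gives more cholesterol counts despite fragmenting more. You are profiling to a thousand times that dose, so each scan samples material exposed by earlier impacts. Accumulated damage now matters, and C60's single-pass advantage cannot be assumed. A gas cluster beam is the usual choice for this job.

Set the cluster size by dividing the beam energy by the product of the target energy per mass and the mean constituent mass. With 70,000 eV, a starting target of 0.35 eV/u and a mass near 40 u, you need about 5,000 constituents.

Then run the profile normally. Keep the dose per scan constant, take counts from the centre of the crater, and plot m/z 369.35 against cumulative dose. Measure the crater afterwards if you want an approximate depth scale.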